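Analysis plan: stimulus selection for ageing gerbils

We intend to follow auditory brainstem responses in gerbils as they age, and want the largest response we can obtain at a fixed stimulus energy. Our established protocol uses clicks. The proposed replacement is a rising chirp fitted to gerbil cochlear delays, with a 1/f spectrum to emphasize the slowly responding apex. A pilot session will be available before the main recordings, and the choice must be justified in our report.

Our first candidate will be a white chirp. In normal-hearing young adult humans, at the energy of a 90 dB peak-equivalent SPL white click, a 1/f chirp reduces basal responses by up to a third relative to its click and adds no percentage gain at the apex over white. In gerbils, that is a pattern to anticipate and test.

Each pilot animal will receive white and 1/f chirps and their spectrum- and energy-matched clicks, in quiet and in spectrally matched highpass noise. We will adapt the cutoff, masker level and scoring window to gerbils. Subtracting masked from quiet waveforms isolates the base. One usable score is 100 × (chirp − click)/click, calculated from the integrated absolute amplitudes of aligned waveforms.

If the score is negative, we can write that the chirp reduced the basal contribution under our conditions. Claiming that we had demonstrated mistimed low-frequency excitation of the base would go too far, although it is the best-favoured account. We will adopt white if it beats its click, and retain 1/f only if it spares the base and equals white's benefit in quiet.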